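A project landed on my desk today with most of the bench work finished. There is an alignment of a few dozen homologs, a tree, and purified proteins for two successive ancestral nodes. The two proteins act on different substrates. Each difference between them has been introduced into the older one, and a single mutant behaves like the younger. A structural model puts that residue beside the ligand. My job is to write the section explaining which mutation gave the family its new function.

I know what this mutation can do, but I was about to treat its timing as known too. That timing comes entirely from a small alignment. If several sampled descendants picked up the residue on their own, the software could explain them with one gain placed too early. A residue this effective is a plausible thing to evolve repeatedly, and it would look equally convincing in the assay and the structure. Having tested every difference is no protection if the differences were wrongly inferred.

My first and largest task is to gather all the usable homologs, transcriptomes included. A representative of each big lineage will not do. I need depth within lineages, their earliest offshoots especially, and close outgroups.

Second, I will recompute the tree and both nodes and write out the branch's substitutions afresh.

Third, I will map every candidate, note its posterior probabilities at the two nodes and tally independent origins. The warning pattern is a residue missing from early descendants but present in separate clades further in. The evidence behind this concern is narrow and offers no error rate or target sample size, so I will subsample and watch whether placement steadies as sequences accumulate.

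Fourth, I will read the codons. A replacement needing two or three base changes sends me looking for lineages with intermediate residues, although it disproves nothing.

Fifth, I will put the revised candidates into the revised older protein. If the list is long, I will start with sites within roughly 10 Å of the ligand that most descendants retain. I will try combinations for interactions and repeat the best candidate in another reconstruction. Seeing the same substrate shift between the new ancestors will not vindicate the old list, since quite different sequences can behave alike.

Finally, I will name a likely cause only where placement and effect both survive. The original answer may well be right. For now, my draft will say that the mutation suffices in the reconstructed protein and that its timing rests on the present sample.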